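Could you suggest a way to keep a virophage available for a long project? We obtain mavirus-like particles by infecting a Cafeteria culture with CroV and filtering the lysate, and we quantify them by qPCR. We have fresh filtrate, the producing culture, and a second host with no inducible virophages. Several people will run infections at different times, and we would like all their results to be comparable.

Your master stock should be a frozen clone of the second host with the virophage integrated in it. Filtrate aliquots are risky because freezing is reported to abolish infectivity. Going back to the producing culture undermines comparability, because the mixture it releases can change between inductions.

1. **Remove the helper.** Filter twice at 0.22 µm, as once is insufficient. Work from material kept at 4 °C for under two weeks.
2. **Allow integration.** Expose the second host to various doses with no CroV. Move 1 ml into 20 ml of new medium every two days for a week.
3. **Measure carriage.** Wash the cells and quantify polymerase B, since integrase also marks inactive remnants. Calculate 2^(−ΔΔCt) against a host gene and a one-copy calibrator, or use standard curves. Take a culture with 0.1–0.3 copies per genome, so that carriers are findable and seldom have multiple copies.
4. **Clone.** Dispense 0.3 cells per 200 µl well and screen by qPCR after a week. Each 96-well plate gives only a few carriers, so set up several.
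5. **Bank.** Freeze carriers and unmodified host with a protocol you have validated. Refrigerate CroV and propagate it afresh every few months.
6. **Induce.** Give a revived clone, at roughly 7 × 10⁵ cells/ml, 0.01–0.1 infectious CroV per cell. When at least 90% are dead, filter twice and measure DNase-resistant genomes. The infectious count may be five to ten times lower.
7. **Amplify once.** Boost the modest harvest in unmodified host using 0.1 CroV and at most 0.01 virophage per cell. Extra virophage inhibits the CroV it depends on. Harvest the same way, chill, and use within two weeks.
8. **Verify.** Run a frozen vial through everything in replicate, since reactivation can be erratic. Include CroV-infected unmodified host, confirm that multiplication needs CroV, and sequence to learn which variant you captured.

The freezing claim comes without measurements, and recovery after years is undocumented. Test a thawed filtrate for growth yourself, and revive a cell vial occasionally.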